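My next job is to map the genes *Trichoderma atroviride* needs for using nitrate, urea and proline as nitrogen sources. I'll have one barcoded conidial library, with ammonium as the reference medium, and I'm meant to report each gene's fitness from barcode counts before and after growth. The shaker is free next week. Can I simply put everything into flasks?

Liquid mycelium of this species gives scores against the starting pool that scarcely agree between replicates, at R near 0.1, while new spores off agar give nearer 0.6. That makes an all-flask screen a gamble. Still, the reason hasn't been pinned down, and agar's edge could dwindle once ammonium is my denominator.

I'll start with just nitrate and ammonium, in triplicate, in both formats, all from one spore suspension. Every starting sample will be mycelium grown for 48 hours in potato dextrose broth with amino acids, nucleic acids and vitamins. Flasks get 48 hours, and plates get 84 hours at 28 °C before I collect conidia. I'll also check sporulation on all four nitrogen sources.

What counts is the nitrate-versus-ammonium score. I want correlated replicates, little scatter and clear loss of nitrate reductase mutants. If neither format delivers, I'll raise inoculum, depth and replication and test again, since I can't count on those fixes. A good showing from both means I use the quicker flasks. A clear lead for agar means I run the whole panel spore to spore.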